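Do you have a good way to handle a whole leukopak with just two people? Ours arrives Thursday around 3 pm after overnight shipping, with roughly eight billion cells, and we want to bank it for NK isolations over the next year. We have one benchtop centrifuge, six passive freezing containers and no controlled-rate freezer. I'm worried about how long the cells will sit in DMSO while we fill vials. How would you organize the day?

I'd freeze that evening in staggered batches, adding DMSO only when a batch is ready to fill. Capacity is your main constraint, since six containers usually hold 72 to 108 vials. Eighty 1 ml vials at 100 million cells each would work, or use 1.5 ml fills at that density if you have only 72 places.

Before delivery, label the vials, clear space at minus 80, and chill both plain FBS and 20% DMSO in FBS. On arrival, take a count, viability and CD3/CD56 stain. You can usually skip Ficoll unless red cell or granulocyte contamination is heavy. Dilute in PBS with 2 mM EDTA and 0.5% albumin, spin at 300 g for 10 minutes, then repeat at 150 to 200 g with the brake off to remove platelets. Pool, recount and keep the cells cold in wash buffer.

Work in three batches of two containers. Spin one batch, resuspend in cold FBS at 200 million per ml, and slowly add an equal volume of the DMSO mix while swirling. One person fills with a repeater pipette, remixing often, while the other caps, loads and goes straight to the freezer. That should keep DMSO exposure to about ten minutes. Allow four to five hours overall, and transfer to liquid nitrogen on Friday.

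If you need serum-free stocks, resuspend pellets directly in CryoStor CS10. Isolating NK cells first saves freezer space, but adds hours and considerable reagent cost. If delivery is badly delayed, holding the bag overnight under the supplier's recommended conditions is a fallback, though you'll lose some recovery and function.

Thaw a test vial from each batch the following week, with DNase on hand for clumps. Budget for roughly 3 to 8 million isolated NK cells per 100 million frozen, depending on the donor, and rest them overnight in about 100 IU/ml IL-2 before judging killing.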